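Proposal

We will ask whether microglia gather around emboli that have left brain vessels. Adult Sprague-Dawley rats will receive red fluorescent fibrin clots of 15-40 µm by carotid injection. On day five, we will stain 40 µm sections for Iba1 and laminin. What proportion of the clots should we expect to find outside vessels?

Review

The design assumes that a perishable object will still be there on the chosen day. Where things turn over, a late search can miss them entirely. Blood progenitors grown from dog stem cells, for instance, can come and go before the harvest date used for human cells, for reasons still unknown.

Here the emboli are the passing population. Expect roughly none, which leaves your proportion undefined and could be misread as showing that emboli never cross the wall. Although fibrin lingers for days in mice, clots this small can disappear from both vessels and parenchyma of rats within 24 hours.

For extravasation over days, use 15-25 µm polystyrene beads. Roughly half should be leaving or outside by day seven, though that figure won't transfer to clots. If fibrin itself matters, pilot your preparation immediately and at 1, 3, 6 and 24 hours, with a low dose of differently coloured beads to confirm each injection, and examine microglia while clots remain.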